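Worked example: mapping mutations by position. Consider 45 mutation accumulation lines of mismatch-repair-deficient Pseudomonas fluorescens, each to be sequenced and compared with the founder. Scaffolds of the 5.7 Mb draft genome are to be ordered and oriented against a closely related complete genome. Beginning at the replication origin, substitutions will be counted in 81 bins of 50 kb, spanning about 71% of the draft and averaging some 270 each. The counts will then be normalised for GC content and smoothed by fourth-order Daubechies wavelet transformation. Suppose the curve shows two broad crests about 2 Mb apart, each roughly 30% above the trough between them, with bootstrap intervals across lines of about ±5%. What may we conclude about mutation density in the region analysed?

Binning turns mutation positions into local counts, and wavelet smoothing removes rapid bin-to-bin fluctuation while retaining broad trends. With about 270 substitutions per bin, counting noise is roughly √270, or 6%, and smoothing over several bins reduces it further.

Could the arbitrary choice of 50 kb have produced the pattern? Bin width and placement matter for features about as narrow as a bin. These crests are some 40 bins apart, so using 25 or 100 kb bins, or shifting their boundaries, would alter the fine detail and leave the same two crests. Their 30% elevation is also far beyond the ±5% bootstrap intervals, so neither chance nor a few unusual lines explains it.

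We may conclude that substitution density is not uniform across the roughly 4 Mb analysed. In this mismatch-repair-deficient strain it varies on a megabase scale, with two broad regions accumulating about 1.3 times as many substitutions as the trough between them, after allowing for GC content.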